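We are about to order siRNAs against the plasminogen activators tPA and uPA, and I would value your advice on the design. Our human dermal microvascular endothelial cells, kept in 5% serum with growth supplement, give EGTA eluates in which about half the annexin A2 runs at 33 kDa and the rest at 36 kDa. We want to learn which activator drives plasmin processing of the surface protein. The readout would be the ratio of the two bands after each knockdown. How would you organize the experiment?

That ratio could stay flat even if a knockdown abolished plasmin formation. In endothelial cultures with serum, the 33 kDa form can arise mainly from a chymotrypsin-like enzyme, probably carried in the serum. Plasmin's product is so close in size that the two pass for one band. You could wrongly clear both activators.

Start by establishing what makes your fragment.

1. Prepare unstripped wells and wells stripped with 10 mM EGTA in Hank's solution lacking calcium and magnesium, at 4°C for 20 minutes. Plasmin's contribution shows better during recovery from stripping.
2. Give each set four treatments in your normal medium for 24 hours: no inhibitor, 0.66 µM α2-antiplasmin, 30 µM chymostatin, and the pair. Include them from the start, using fresh chymostatin, as it does not last in water.
3. Collect EGTA eluates and separate the 30–36 kDa region well. Detect with an antibody to the C-terminus, using stripped-cell lysate as the intact standard.
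4. Read shape as well as strength. Antiplasmin alone may change little or sharpen the band. Chymostatin alone may leave a slightly larger fragment and another near 31 kDa. Expect nearly all signal at 36 kDa only with the pair.
5. Measure chromogenic chymotrypsin substrate cleavage by your serum and supplement. A low reading does not rule them out.
6. Spin the medium at 2,000×g for 5 minutes, then spin its supernatant at 17,000×g for 30 minutes and blot that pellet. Suppressing plasmin can increase shedding of annexin A2 on membranes.

If the pattern holds, run your knockdowns in stripped cells with chymostatin throughout, and score the fragments that adding α2-antiplasmin removes. The doubly inhibited wells give your uncleaved baseline.

Do not skip the pilot. The two cut sites are inferred from band sizes and inhibitor responses in a single endothelial line, and your cells may strike a different balance.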